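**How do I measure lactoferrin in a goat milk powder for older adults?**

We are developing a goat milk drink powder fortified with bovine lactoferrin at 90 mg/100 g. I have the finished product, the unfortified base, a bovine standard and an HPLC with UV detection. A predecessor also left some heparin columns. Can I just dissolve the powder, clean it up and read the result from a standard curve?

You first need to show that the protein reaches the detector. Lactoferrin can stay attached to food components, and calcium can interfere with heparin binding. Your curve accounts for neither.

1. Weigh portions with and without added standard, covering perhaps 25–200 mg/100 g. Include the base, since native goat lactoferrin may contribute to the peak.
2. Homogenise in warm 0.2 M phosphate at pH 8, check the pH and centrifuge. Extract the residue again and combine the aqueous extracts.
3. Having confirmed that standards bind in your buffer, load a known volume onto heparin, wash, and elute with buffer containing 1 M NaCl.
4. Run a wide-pore C4 column with water and acetonitrile, both containing 0.1% trifluoroacetic acid. Calibrate at 280 nm over 10–250 µg/mL, with r² of at least 0.995.
5. Calculate mg/100 g as C × V × D/(10 × m). C is eluate concentration in µg/mL, V is eluate volume in mL, D is total extract volume over volume loaded, and m is grams of powder.
6. Work out percentage recovery as 100 × (spiked − unspiked)/added.

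Plain phosphate often achieves 90%, in which case you can stay with it. Otherwise, spike before and after extraction to locate the loss, and make fresh phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. Bring it to pH 6.0 last, because this mixture recovers progressively less at pH 7 and 8. Use the whole recipe, as individual additives can look unhelpful. Heparin still binds in 2 M urea. Being below 100 mg/100 g, you may still need two or three extractions.

Results vary between labs, particularly for partially hydrolysed formula, without a tested explanation. The additive recipe has only one lab behind it, so repeat step 6 in your goat powder. Even good recovery does not prove that you capture lactoferrin denatured during drying.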